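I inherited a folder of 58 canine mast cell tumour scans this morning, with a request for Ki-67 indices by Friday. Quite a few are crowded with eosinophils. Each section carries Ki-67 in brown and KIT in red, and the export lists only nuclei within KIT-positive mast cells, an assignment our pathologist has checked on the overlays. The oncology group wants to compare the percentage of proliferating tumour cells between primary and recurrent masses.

The eosinophils make me pause. When software pools all nuclei, their weak nonspecific browning can be counted as proliferation, and an inflamed tumour looks more active than it is. In that case I would set an intensity limit that excludes them and report strong nuclei per mm².

But can an eosinophil get into this table? Each row is already a verified KIT-positive mast cell. Granulocytes enter neither my numerator nor my denominator, so they can neither inflate nor dilute the result. Darkness would only be an indirect clue to cell identity, which I already have, and filtering on it would cost me the paler cycling mast cells.

So I'll calculate the standard index: Ki-67-positive mast cells divided by all mast cells, times 100. Any nuclear staining above background counts. After my routine look at controls and tissue outlines, I'll compare primary and recurrent masses using one value per tumour, allowing for any dog that appears twice. The eosinophil-rich cases stay in.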